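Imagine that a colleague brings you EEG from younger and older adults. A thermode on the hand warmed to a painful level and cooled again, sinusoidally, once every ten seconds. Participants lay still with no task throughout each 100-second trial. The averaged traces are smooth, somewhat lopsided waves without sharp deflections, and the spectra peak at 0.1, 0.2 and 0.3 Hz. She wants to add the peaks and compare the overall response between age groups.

Notice what these people were doing during the heating: they were lying still, with nothing to report. That matters because when people continuously rate a stimulus this slow, the task can put peaks at the harmonics while hardly altering the fundamental. In that case we keep only the fundamental until the harmonics have shown up in runs without rating.

Her recordings already are runs without rating. There is no rating activity to inflate the sum, and a lopsided wave naturally has harmonics. We would also worry about brief evoked responses recurring every cycle, but her traces show none. So she can go ahead and add the peaks.

Let's walk through it. First, keep the high-pass cutoff at or below 0.02 Hz, so that the slow wave survives. Reject artifacts, take an average reference, and use electrodes chosen beforehand, say Cz and its neighbors.

Second, align each person's trials to the heating cycle, keep all ten cycles, and average them. Fourier transform that average and take amplitudes. Your bins are now 0.01 Hz apart.

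Third, correct each peak by subtracting the mean of the bin below and the bin above. For 0.1 Hz, those are 0.09 and 0.11 Hz. We stay close because background EEG climbs steeply at low frequencies.

Fourth, pooling both age groups, confirm that the corrected amplitudes exceed zero at each frequency. Check also that the phases of individual trials agree, by comparing the length of their mean unit vector with what random phases would give.

Fifth, add the corrected amplitudes at the frequencies that pass, using the same set for every participant. She now has one value per person, in microvolts, for the overall periodic response to heat, and she can compare her age groups with an ordinary two-sample test.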